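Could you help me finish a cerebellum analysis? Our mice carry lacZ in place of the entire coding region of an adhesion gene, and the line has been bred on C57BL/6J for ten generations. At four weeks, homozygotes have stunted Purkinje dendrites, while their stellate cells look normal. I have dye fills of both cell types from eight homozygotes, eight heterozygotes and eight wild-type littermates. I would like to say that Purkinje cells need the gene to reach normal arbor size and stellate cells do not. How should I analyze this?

You can use these mice and make the usual littermate comparison.

A spared cell type is suspect when the allele leaves the coding exons in place, as most lacZ gene traps do. Splicing around the cassette can then supply enough protein for one cell type while another fails badly, and you need a verified germline deletion to test necessity. Your line already lacks the whole coding region, so no splicing event can restore the protein. There is no reason to make another allele.

1. Check each animal's genotype record, and code the image files so that tracing is blind.
2. Use the same lobules and comparable depths across genotypes. Exclude cut or incompletely filled cells by a rule fixed beforehand.
3. Trace each arbor, and measure its area and total dendritic length. Choose one as the primary outcome before decoding.
4. Average each cell type within each mouse, since the animal is the independent unit. Keep heterozygotes as their own group, because losing one copy can matter.
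5. For each cell type, report the mutant-to-wild-type ratio with its 95% confidence interval.
6. Test selectivity directly. Fit log arbor size against genotype, cell type and their interaction, with mouse and litter as random effects. The interaction asks whether the proportional loss differs between cell types.
7. Check that the stellate interval excludes the smallest reduction you would consider meaningful, again chosen before decoding. A wider interval leaves the question open.

If both checks hold, conclude that the gene is required for normal Purkinje arbor size and dispensable for stellate arbor size at four weeks. That conclusion does not say which cells make the protein. Should you later want to claim that stellate cells lack it, back any negative staining with a tagged allele or single-cell sequencing across development.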